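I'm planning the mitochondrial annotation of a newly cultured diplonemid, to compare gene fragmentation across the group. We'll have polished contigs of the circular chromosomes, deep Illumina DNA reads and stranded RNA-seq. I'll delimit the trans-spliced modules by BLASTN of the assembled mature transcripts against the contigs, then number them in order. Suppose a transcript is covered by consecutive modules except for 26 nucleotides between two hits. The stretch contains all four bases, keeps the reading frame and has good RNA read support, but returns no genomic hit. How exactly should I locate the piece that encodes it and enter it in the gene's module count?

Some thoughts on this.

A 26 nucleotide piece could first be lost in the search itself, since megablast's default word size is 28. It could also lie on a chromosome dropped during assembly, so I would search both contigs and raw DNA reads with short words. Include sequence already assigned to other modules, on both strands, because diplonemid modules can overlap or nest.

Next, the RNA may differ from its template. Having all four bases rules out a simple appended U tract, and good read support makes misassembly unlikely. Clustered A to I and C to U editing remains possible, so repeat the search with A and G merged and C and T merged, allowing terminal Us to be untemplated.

But if editing hides the source, need it be a separate piece at all? BLAST would stop at a dense cluster near the end of an ordinary module. The template would then lie directly beside an existing hit, with frame and RNA support just as good. Shorter words could still miss it, and numbering it would inflate this species' fragmentation.

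So test the neighbours before any wider search. In transcript orientation, extract about 50 genomic bases after the upstream hit and before the downstream hit. Extend both alignments without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. Try every split between the sides, treating leftover junctional Ts as possible appended uridines. Very short extensions can fit by chance and prove little.

If the flanks fit and the DNA reads exclude genomic variants, enlarge the existing module or modules, record the editing cluster and leave the count unchanged. Otherwise run the wider search, listing the stretch as unassigned until its source is found.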